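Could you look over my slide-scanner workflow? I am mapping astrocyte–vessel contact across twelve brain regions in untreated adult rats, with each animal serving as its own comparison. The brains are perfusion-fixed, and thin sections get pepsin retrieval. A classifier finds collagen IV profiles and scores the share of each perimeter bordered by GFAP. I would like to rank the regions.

Retrain the classifier on an independent vessel stain, such as CD31, and score GFAP-bordered perimeter over total perimeter. Even in healthy rats after pepsin, the most thickly ensheathed profiles can be collagen-negative, so your best-covered regions could slip down the ranking. The evidence is thin, so count those profiles by region in a pilot. Verify there that the new stain persists inside dense sheaths and leaves GFAP intact. Perfused alternatives need the same scrutiny, since mouse vessels can label incompletely with tomato lectin, and fluorescent gelatin can diminish mouse GFAP staining.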